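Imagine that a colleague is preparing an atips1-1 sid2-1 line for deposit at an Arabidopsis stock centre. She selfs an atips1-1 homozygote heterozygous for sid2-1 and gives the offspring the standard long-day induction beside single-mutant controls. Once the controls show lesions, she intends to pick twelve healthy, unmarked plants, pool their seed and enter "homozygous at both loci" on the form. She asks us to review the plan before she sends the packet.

The pooled packet would almost certainly be mislabelled. Choosing unmarked plants would work if suppression needed two copies of sid2-1. In atips1-1, however, one copy of this normally recessive mutation prevents visible lesions. About three quarters of her family will be clean, and two thirds of those will be heterozygous.

Of twelve clean plants, she should expect only about four to be double homozygotes. The others will segregate, so that roughly one sixth of the pooled seed would give lesioned plants on induction, assuming equal seed yields. Recipients would get a mixture of three genotypes.

Her controls should stay in the plan, since they show that induction worked. What needs changing is the choice of seed parents. She should tag each clean candidate and genotype it by PCR with an assay that distinguishes sid2-1 heterozygotes from homozygotes, testing more plants if she needs more parents. She should then harvest each confirmed double homozygote separately and deposit seed from those plants alone.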